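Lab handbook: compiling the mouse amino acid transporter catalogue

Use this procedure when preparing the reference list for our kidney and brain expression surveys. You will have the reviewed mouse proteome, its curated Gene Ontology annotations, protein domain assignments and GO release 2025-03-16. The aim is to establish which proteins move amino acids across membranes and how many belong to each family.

A protein inherits every is_a ancestor of its annotated terms, and evidence codes say nothing about those links. This release wrongly places glutamate-gated ion channels (GO:0004970) beneath amino acid transmembrane transporter activity (GO:0015171). The link is known to mislabel one Arabidopsis protein, AtGLR3.3. Its reach in mouse isn't established, so check for it here.

1. List GO:0015171 and its is_a descendants. Read the definition of each term contributing proteins and ask whether an amino acid crosses the membrane, since position in the hierarchy cannot guarantee that.
2. Strike out GO:0004970 and all its descendants. This is the essential step, because glutamate only opens these channels and the cargo is inorganic ions. Strike any other branch that contradicts our definition too.
3. Match direct annotations to the surviving terms, as a previously propagated table may already contain the error. Retain proteins with independent, valid support.
4. Tabulate members by family and domain, and read up on unexpected ones. Rarity alone is no reason for deletion.
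5. For an optional extra screen, standardize each protein feature set, retain principal components explaining at least 95% of variance, and run an Isolation Forest. Flag proteins that are outliers in at least half the sets. Read their annotations first, since real transporters can be flagged. If the catalogue feeds a classifier, confine purely statistical removal to training folds.
6. Build lists from the same direct annotations with and without the whole branch, and confirm that known carriers survive. Channels that vanish were admitted by the branch, so keep it pruned. If any stay, still prune, and examine the links and annotations of the other term admitting them. If neither list has channels, this dataset can do without that pruning.

Unless step 6 shows pruning to be unnecessary, file the pruned catalogue with its release date and excluded terms.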